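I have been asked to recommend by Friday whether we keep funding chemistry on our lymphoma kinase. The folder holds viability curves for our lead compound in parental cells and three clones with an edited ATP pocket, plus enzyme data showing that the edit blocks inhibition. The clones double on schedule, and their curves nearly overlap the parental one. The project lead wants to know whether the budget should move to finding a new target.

My recommendation depends on whether these clones could have shown resistance. Gatekeeper edits can halve a kinase's activity while growth stays normal, apparently because another kinase takes up the work. If our lead hits that backup too, sensitization could cancel resistance.

First I need drug-free phosphorylation of a separate substrate by both enzymes, per amount of protein. Autophosphorylation or ATP consumption could hide a defect.

If the mutant is weak, I will screen our lead against paralogs and coexpressed pathway kinases. Then I will repeat the curves, adding a selective backup inhibitor, an unrelated drug, and a second target inhibitor that the mutant resists and that spares the backup. Each gets R = EC50(mutant)/EC50(parental), with an interval from replicate log ratios.

Resistance specific to target inhibitors would support the program. Hypersensitivity to the backup inhibitor, but not to the sparing or unrelated compounds, would suggest a confounded test and leave our target unproven. Evidence for such compensation is thin, so I need those plates. On Friday I will advise against moving money yet.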